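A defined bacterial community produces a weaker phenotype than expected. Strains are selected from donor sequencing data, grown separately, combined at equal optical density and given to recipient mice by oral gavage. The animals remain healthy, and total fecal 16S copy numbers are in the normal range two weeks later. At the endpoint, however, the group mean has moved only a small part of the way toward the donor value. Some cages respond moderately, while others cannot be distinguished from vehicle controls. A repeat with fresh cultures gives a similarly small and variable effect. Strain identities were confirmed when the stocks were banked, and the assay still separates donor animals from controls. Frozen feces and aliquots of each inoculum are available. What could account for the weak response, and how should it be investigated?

The likeliest cause is that key strains engraft poorly or unevenly. Total 16S counts cannot reveal this, because a few strains or resident bacteria can fill the gut. Start with strain-specific qPCR on the frozen inocula and feces, comparing responding cages, nonresponding cages and donors.

1. Strains present in the inoculum but scarce in feces, especially in nonresponders, suggest failed establishment. Dose on three consecutive days, match the donor diet, and use germ-free or antibiotic-pretreated recipients. Introduce poor colonizers first.

2. The live dose may be unbalanced, since equal optical density does not mean equal viability. DNA testing misses this and freezing distorts counts, so plate fresh cultures before and after a mock dosing session. Then mix by viable count and protect anaerobes from air. Recheck the identity of any strain missing from the inoculum.

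3. If all strains reach donor-like levels, the community probably lacks a necessary organism or function. Sequencing can overlook rare members, and isolates of the same species can differ in activity. Even the right strains may need partners that whole feces supply but germ-free or other-colony recipients lack. Use isolates from the donor itself and broaden the mixture.

Next, compare vehicle, the corrected community and whole donor feces, with at least four cages each and the cage as the experimental unit. If only feces work, add back cultured donor fractions. Alternatively, if the donors are mice and an antibiotic durably abolishes their phenotype, give your community to treated mice from that colony, where partners may survive, with untreated and antibiotic-only colony mates as controls. If feces also fall short, examine recipient age, diet and exposure time.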